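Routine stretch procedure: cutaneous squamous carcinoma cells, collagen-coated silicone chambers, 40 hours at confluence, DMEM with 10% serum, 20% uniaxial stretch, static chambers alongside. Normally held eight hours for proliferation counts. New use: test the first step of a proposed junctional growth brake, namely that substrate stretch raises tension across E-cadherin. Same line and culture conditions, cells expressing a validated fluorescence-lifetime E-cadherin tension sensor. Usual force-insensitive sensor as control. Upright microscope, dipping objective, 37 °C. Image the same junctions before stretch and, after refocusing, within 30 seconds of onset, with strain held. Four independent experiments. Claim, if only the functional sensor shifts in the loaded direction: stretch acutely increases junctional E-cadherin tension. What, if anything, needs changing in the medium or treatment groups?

If stretch loads E-cadherin, the sensor should extend, energy transfer should fall, and donor lifetime should lengthen at the same junctions, while the force-insensitive version stays put. I need to work out whether anything else could give that pattern.

The medium comes from a proliferation assay, so I'll start with serum. Its growth factors can alter contractility and resting junctional tension, which could matter when interpreting growth over eight hours. Here, though, the serum is the same before and after stretch, and each junction is its own baseline. Even if serum supports a rapid contractile response, that would still be stretch raising tension. Removing it would change the conditions in which the brake is proposed to work. DMEM also has ample calcium for cadherin binding, and 40 hours at confluence gives junctions time to form.

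An open chamber under a dipping objective could lose carbon dioxide or drift in temperature, and both can affect lifetime. But direct effects on the fluorophores would appear in the control too. A slow biological drift in tension could be specific to the functional sensor, but is a poor explanation for a consistent step within 30 seconds of stretch across four experiments.

Stretching and refocusing could change how much medium background or non-junctional signal falls in each region. Repeated imaging could also bleach the acceptor and lengthen donor lifetime, which is the loaded direction. The force-insensitive sensor has the same fluorophores and undergoes the same movement and exposure in the same medium, so I'd expect it to shift as well, and the stated criterion would then withhold the claim.

Could the response be missed? Tension might partly relax before imaging, or rise mainly at junctions of one orientation. That would limit what a flat result means, but wouldn't produce a false positive.

As for extra groups, a myosin inhibitor would address how the load arises, and disrupting junctions would help test whether they restrain growth. The claim makes neither assertion. It says only that stretch acutely raises E-cadherin tension, which the paired measurement and existing control can establish.

Nothing needs changing in the medium or treatment groups. I'd run it as planned and make the stated claim if only the functional sensor shifts towards a longer lifetime.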